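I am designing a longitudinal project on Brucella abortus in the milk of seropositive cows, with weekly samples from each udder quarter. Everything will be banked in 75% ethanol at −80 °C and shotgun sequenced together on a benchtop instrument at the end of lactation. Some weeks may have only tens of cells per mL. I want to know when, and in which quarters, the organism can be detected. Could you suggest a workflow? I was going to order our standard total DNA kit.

Order HostZERO and deplete the host DNA. At those concentrations, a total extract can spend almost your whole run on the cow and leave positive quarters without a Brucella read. Depletion opens animal cells and digests exposed DNA before the bacteria are broken. In raw milk, it lifts Brucella's share of reads by roughly ten to a thousand times.

You might expect ethanol to expose all the bacterial DNA to that digestion too. Yet B. abortus in cow's milk, banked as you propose, is still detected after HostZERO at a few tens of cells per mL. There is no direct sequencing comparison with fresh milk or total extraction for such samples, so do not budget on the raw-milk gain.

1. Work under appropriate containment until the material is inactivated.
2. Reserve an undepleted portion if you will want community profiles or resistance genes, because some families and genes can be lost.
3. Mix each tube and take the equivalent of 1 mL of milk, allowing for the added ethanol.
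4. Pellet at 16,000 × g, remove the supernatant and resuspend in 200 µL of PBS.
5. Follow the HostZERO protocol, bead beating for 3 minutes at 50 Hz in a precooled mill.
6. Process and sequence Brucella-free milk and kit blanks alongside the samples. Practical experience is that DNA from the kit can look like an enrichment of Pseudomonadaceae, which you could mistake for a change during lactation.
7. Judge each quarter's Brucella reads against those controls.

Detecting the organism does not show that most of its DNA survived, so read counts will not tell you how many cells were shed. Keep your storage plan, deplete every time point in the same way, and score each quarter as detected or not detected for that week.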